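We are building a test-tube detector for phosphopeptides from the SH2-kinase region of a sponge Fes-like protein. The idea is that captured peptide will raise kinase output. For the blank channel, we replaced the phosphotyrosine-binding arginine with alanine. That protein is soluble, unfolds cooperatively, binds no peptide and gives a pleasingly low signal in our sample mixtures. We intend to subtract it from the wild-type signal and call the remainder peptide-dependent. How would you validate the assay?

Validate the blank first. Your subtraction assumes that the mutant behaves like empty wild-type enzyme. In Fes-like kinases the SH2 domain supports catalysis through direct contact, and an arginine substitution may upset that surface without unfolding anything. Your blank would then read too low, creating apparent peptide signal.

Express the two SH2 domains separately with ¹⁵N labelling, dialyse them into the same buffer, and run peptide-free ¹H-¹⁵N HSQC experiments at equal concentration and temperature. A sponge domain will probably need assigning with a ¹³C/¹⁵N sample. Combine each peak's movements as √[ΔδH² + (0.14 × ΔδN)²], and pick out lost peaks and values about two standard deviations above the quiet majority. Place those residues on an active-state homology model.

Prefer a mutant whose changes stop at the pocket. If they reach the kinase-facing surface, try other replacements. Shifts can also arise simply from removing a charge, so check function directly by assaying both purified enzymes with and without peptide. Their peptide-free rates should agree, and only wild type should be stimulated.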